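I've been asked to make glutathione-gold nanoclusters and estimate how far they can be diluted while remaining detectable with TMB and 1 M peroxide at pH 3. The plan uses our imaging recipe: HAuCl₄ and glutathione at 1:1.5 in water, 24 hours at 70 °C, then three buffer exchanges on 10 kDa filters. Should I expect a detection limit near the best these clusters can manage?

The obvious worry is leftover glutathione bleaching the blue product, but three exchanges should remove nearly all the free thiol.

What gives me pause is that the recipe earned its place by doing something else. Selecting a method for one output gives no assurance about a second, and a batch can look entirely normal while performing badly at the new task.

Ours was picked for glow, and with no base added it runs near pH 2. For catalysis that is known to be costly: growth at pH 10 gives about 30 times the TMB oxidation rate, possibly through altered gold oxidation state or ligand bonding. Mass and ligand content come out similar, so neither would warn me. As planned, I should expect a detection limit tens of times worse than necessary, which I could easily mistake for the material's own limit.

So I'll add seven equivalents of NaOH per gold before heating, which is 280 µL of 1 M in a 20 mL batch at 2 mM gold, and confirm about pH 10. A small unadjusted batch will be my control. I'll match their gold concentrations, dilute both, and measure initial slopes at 652 nm against a cluster-free blank. The assay stays at pH 3, since activity drops at neutral pH.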